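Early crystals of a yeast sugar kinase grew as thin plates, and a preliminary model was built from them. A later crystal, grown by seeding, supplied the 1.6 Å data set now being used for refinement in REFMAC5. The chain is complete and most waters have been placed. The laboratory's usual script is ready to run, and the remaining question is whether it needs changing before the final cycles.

The customary settings, including riding hydrogens, can stay. Omitting hydrogens is a precaution for REFMAC5 refinement at worse than 3 Å, where they commonly add around half a percentage point to R free. The data being refined here reach 1.6 Å, so that precaution does not apply. At this resolution, riding hydrogens generally improve contacts without introducing extra parameters, and the model needs no support from a homologue. Use MAKE HYDROGEN ALL with automatic weighting and standard restraints, then check the difference map and geometry as usual.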